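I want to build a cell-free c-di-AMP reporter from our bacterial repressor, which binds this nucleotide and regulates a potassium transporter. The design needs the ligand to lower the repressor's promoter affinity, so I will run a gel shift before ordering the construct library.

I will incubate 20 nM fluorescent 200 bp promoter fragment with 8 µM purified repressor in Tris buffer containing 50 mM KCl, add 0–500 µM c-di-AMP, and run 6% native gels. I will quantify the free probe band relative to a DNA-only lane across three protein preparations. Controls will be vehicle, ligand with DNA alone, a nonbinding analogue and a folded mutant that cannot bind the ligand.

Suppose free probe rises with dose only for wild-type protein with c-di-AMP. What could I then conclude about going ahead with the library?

At 8 µM repressor and 20 nM probe, I have 400 proteins per DNA molecule, in fairly low salt and with no competitor. A 200 bp fragment offers plenty of backbone beyond the operator, so much of the shift could be nonspecific coating. I need to keep that in mind when deciding what its disappearance means.

Some explanations would be ruled out. At 500 µM, c-di-AMP brings charge and counterions, and it might compete with DNA as a small nucleic acid. But the analogue should do much the same, and the mutant should be equally vulnerable, provided it shifts the probe to begin with. Ligand with DNA alone covers changes in dye brightness or probe migration. Three preparations make a chance contaminant unlikely. I could be fairly sure that the effect requires c-di-AMP to occupy its binding site.

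Occupying that site need not weaken promoter recognition, though. A symmetric dinucleotide can bridge subunits, and at 8 µM that could drive the repressor into larger assemblies or out of solution. Less available protein would mean more free probe. The analogue and mutant would both stay negative, because this also requires specific binding. Measuring only the free band would hide the difference, and the effect might vanish at the lower protein concentration in my reporter.

Alternatively, the ligand might release only nonspecific binding. A truly free probe has nothing on its operator either, so I cannot be seeing loss of coating while a stable operator complex remains. But I have not shown that this fragment forms an operator complex at all under these conditions. If it needs micromolar protein to shift, that is a real doubt.

So I could conclude that c-di-AMP binding reduces the repressor's capture of this DNA under these conditions. That would be encouraging, but would not yet establish lower promoter affinity, and I will hold the order for one more experiment. I will titrate repressor upward from low nanomolar levels, with and without saturating ligand, in excess unlabeled nonspecific DNA. I will also spin matching reactions and check that the protein stays in the supernatant. If a discrete, competitor-resistant complex needs more protein to form when ligand is present, and the protein remains soluble, I will order the library with reasonable confidence.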